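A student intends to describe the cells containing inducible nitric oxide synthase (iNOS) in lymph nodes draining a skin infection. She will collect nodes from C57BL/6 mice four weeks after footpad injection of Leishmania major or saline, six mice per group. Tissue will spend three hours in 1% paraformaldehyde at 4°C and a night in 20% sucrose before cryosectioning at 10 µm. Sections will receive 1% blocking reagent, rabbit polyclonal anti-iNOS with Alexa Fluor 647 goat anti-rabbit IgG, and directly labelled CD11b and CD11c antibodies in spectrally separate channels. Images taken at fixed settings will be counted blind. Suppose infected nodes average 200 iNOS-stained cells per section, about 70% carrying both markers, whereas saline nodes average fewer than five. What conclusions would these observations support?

What the camera records is Alexa Fluor 647, so we should ask what could put that signal in an infected node if there were no iNOS. Autofluorescence is weak in the far red, which leaves unwanted antibody binding as the main candidate. The nearly blank saline nodes argue against binding to ordinary node constituents, although they lack the cells that infection brings in.

One possibility is that the secondary recognises mouse IgG in the many new plasma cells. That would mainly give cells lacking the two myeloid markers, along with follicular and interstitial staining. It could contribute to the remaining 30% if the secondary is not cross-adsorbed, but it explains the double-positive majority poorly.

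The other is that inflammatory myeloid cells retain the rabbit antibody through Fc receptors or a cross-reacting protein. To overturn the reading, this would have to create most of the roughly 140 double-positive cells per section while leaving the resident, Fc receptor-bearing macrophages of control nodes almost blank. Activation does raise Fc receptor levels, but such binding in fixed, blocked sections is usually faint beside the strong cytoplasmic staining of induced iNOS. We also expect plenty of real iNOS here, since C57BL/6 mice at four weeks are controlling the parasite through that very pathway. Nonimmune rabbit IgG on an infected section would be a cheap confirmation, and is unlikely to change the picture.

We can reasonably conclude that infection produces a large rise in iNOS-containing cells in the draining node, and that about 70% carry both CD11b and CD11c. The rise exceeds fortyfold per section, although that figure includes node enlargement. The phenotype fits inflammatory monocyte-derived dendritic cells or macrophages. These markers alone do not separate those identities, nor do they show that the cells are infected or how much nitric oxide they make.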